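This guidance is for measuring iris or anterior chamber volume with swept-source anterior segment optical coherence tomography. On the CASIA SS-1000 with software V.7J.8, automatic outlines leave out iris tissue even when the scan is clear. Expect the root to be wrong on nearly every slice and the pupil margin on about half or more. Iris volume averages about 3 µL, or 7-10%, below expert tracing, with wide variation between eyes. Chamber volume is only about 1% too high.

Iris pigment weakens the light and may leave too little contrast for the software to find the borders. Alternatively, the software may follow a boundary rule that differs from a human reader's. The root is hard to see, and generous manual tracing could also account for part of the gap.

On this system, inspect every radial slice (128 per eye, 1.4 degrees apart) and correct the outlines in the built-in editor. Extend the iris to its junction with the ciliary body and to the pupil margin. Move the angle recess, which the software tends to place on the ciliary body, to the apex of the angle. Fix the posterior iris and anterior lens surfaces where they stray, then recompute both volumes. One way to review the corrections is to have a second reader check each slice. A fixed amount added to the automatic reading cannot remove the differences in error between eyes, so treat any such adjusted value as a rough estimate.

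The bias occurs with both narrow and wide angles in older adults' unoperated, undilated eyes scanned in the dark. With other instruments or software, or with younger people, light irises, dilated or constricted pupils, prior surgery or iridotrabecular contact, always look over the root and pupil margin, and run a check before committing to full retracing. Have two readers independently correct about 10 eyes, including narrow and wide angles, and compare the change in iris volume with their disagreement. Adopt full correction if the change matters for your purpose and clearly exceeds that disagreement, and report iris volume as uncertain if the readers differ by as much as they correct.

On the SS-1000 with this software, keep the automatic reading if you need only chamber volume and can accept an error of up to a few percent. Whenever you need iris volume, correct the outlines first.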